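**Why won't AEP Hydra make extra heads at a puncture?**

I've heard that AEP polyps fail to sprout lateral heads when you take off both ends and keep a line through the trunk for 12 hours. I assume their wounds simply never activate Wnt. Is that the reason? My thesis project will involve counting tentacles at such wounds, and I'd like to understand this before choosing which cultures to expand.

You heard correctly about the outcome, but AEP does induce Wnt pathway genes after 12 hours of impalement. So do Basel and 105, and those two go on to form ectopic oral structures. Early induction is evidently not enough. Basel itself shows this, because it upregulates those genes with its head and foot attached, yet builds ectopic structures only when they have been removed.

Why AEP differs is unsettled. Its body column might inhibit head formation more strongly, or its wound response might be weaker or fade sooner.

You can choose your cultures without resolving that, provided you go by tentacles and not by transcripts. A stock of unknown behavior would need a trial run beside Basel, with about 30 animals of each. Since you are free to pick, expand Basel or 105. Amputate head and foot, immediately put 0.3 mm fishing line across the middle of the trunk, and leave it for 12 hours. Drop any polyps that heal around the line, and take your tentacle counts on day four.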